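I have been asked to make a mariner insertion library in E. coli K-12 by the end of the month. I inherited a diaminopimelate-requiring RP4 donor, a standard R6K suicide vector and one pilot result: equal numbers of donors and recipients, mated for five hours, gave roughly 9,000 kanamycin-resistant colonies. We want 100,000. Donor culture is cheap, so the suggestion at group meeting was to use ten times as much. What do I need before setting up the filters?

First I should clone trbK, the RP4 entry-exclusion gene, inside the transposon, with a promoter and ribosome-binding site that work in K-12. Our vector has nothing to stop a recipient being mated over and over, so tenfold more donors could kill cells I would otherwise recover as mutants. TrbK made from the incoming DNA limits those repeat matings, whereas a copy left in the donor cannot protect recipients. I'll try both vectors at 1:1 and 10:1, check survival against recipients incubated alone, and choose whichever gives the most mutants per filter.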